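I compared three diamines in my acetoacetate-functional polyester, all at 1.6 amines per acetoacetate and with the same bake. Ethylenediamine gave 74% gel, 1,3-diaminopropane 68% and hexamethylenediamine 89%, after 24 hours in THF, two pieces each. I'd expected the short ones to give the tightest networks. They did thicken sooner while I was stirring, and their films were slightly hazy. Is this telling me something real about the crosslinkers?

Probably, but it says more about how they mix and cure than about the tightest network each can form. Gel fraction measures how much material is attached, which is different from crosslink density. The hexamethylenediamine advantage looks real, but two pieces cannot establish 74% against 68%.

I'd consider these causes, in order:

1. The short diamines gelled locally before they were mixed, which fits the early thickening and haze. Dilute them to about 10% in your casting solvent, add them to cooled resin with fast stirring, and cast promptly.

2. The amine excess is leaving loose ends. At 1.6 NH2 per acetoacetate, many diamines attach only once, making gel content very sensitive to small errors. A loose 1,3-diaminopropane end may also close onto its own enamine, forming a six-membered aminal that links no chains and can survive baking. Ethylenediamine might do likewise, but hexamethylenediamine is too long. Drop to about 1.1.

3. The short diamines are cleaving the polyester or forming hazy carbamates with air. Use fresh amine under nitrogen, and the mildest bake that completes the cure.

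Repeat all three at 1.1 with dilute addition, keeping a dilute 1.6 set for comparison. Recovery at 1.6 implicates mixing, while recovery only at 1.1 implicates the excess. Weaker enamine IR bands near 1649 and 1597 cm⁻¹ at 1.6 would then hint at rings. If neither helps, check the extract by GPC for shortened polyester and by IR for amide.

Use three independent films and weigh the pieces swollen as well as dried, since swelling is the better guide to tightness. If you just need a dependable film, choose hexamethylenediamine.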